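Transduction calling aims to find neighbouring DNA that a mobile element has carried to a new site. Requiring a minimum length and a unique genomic match undercounts these events, because real passengers can be tiny or shared among sibling insertions.

Clone tracking counts cells by sequencing where a vector has landed. A strict identity filter can erase the dominant clone, whose reads all fail together, possibly because their shared flank differs from the reference. Each filter removes a whole class of true cases.

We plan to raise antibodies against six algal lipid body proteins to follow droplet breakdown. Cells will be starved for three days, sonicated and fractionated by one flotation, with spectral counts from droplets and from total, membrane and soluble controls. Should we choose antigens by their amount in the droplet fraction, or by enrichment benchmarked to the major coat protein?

Look for a pass mark applied before independent testing. It silently loses any real case that lacks the expected property.

| Part | Mobile DNA | Clones | Droplets |
|---|---|---|---|
| Requirement | Long, unique match | High identity | Enrichment |
| Casualty | Short or shared segment | Dominant clone | Abundant coat protein |

In crude preparations like this, a genuine coat protein can be unenriched against all three controls, possibly through dilution by contaminants and shedding into other fractions. Demanding enrichment can lose the best antigens. Unlike the other filters, this one may also become useless, since a benchmark near one excludes little.

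Choose by amount, though the supporting evidence is limited. Keep proteins with two or more peptides and detection in every droplet replicate. Divide counts by length, normalise to the sample total, and let the top 10% qualify on abundance alone. Remove obvious contaminants and confirm localisation before ordering antibodies. Neither starvation induction nor a predicted hydrophobic anchor should overturn the ranking. Judge the preparation by intact droplets and plentiful coat protein, whatever its ratio.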